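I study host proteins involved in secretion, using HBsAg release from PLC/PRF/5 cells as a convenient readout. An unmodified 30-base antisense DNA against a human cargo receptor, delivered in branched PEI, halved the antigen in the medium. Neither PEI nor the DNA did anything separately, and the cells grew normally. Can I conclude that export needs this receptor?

You cannot yet. Short DNA and branched PEI together can halve secreted HBsAg without targeting anything or harming cells, and testing the ingredients separately misses this. Evidence across cell lines is limited, so check yours with a non-targeting 30-mer in PEI, keeping strandedness, backbone, dose and PEI-to-DNA mass ratio identical. Calculate the specific effect as 1 − T/C, where T is HBsAg with your antisense complex and C is HBsAg with that control. Pursue the receptor if T is clearly below C and the difference holds with another carrier.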